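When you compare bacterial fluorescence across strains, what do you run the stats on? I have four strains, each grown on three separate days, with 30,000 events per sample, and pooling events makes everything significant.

Run the stats on one value per independent culture, usually the median fluorescence of the gated cells, giving n = 3 per strain. Events from one culture aren't independent replicates, which is why pooling makes everything significant.

Log-transform the twelve medians and run an ANOVA with strain and day as factors, without an interaction, assuming all four strains ran each day. In Prism, that's repeated-measures one-way ANOVA matched by day. Follow with Dunnett's test against a reference strain, or Tukey's for all pairs. For bimodal populations, analyse the logit-transformed positive fraction instead.

Plot all three points per strain, coloured by day, and report fold changes with 95% confidence intervals. There's no need to normalise wild type to 1, since the day term handles daily shifts. For subtle differences, plan five or six days.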